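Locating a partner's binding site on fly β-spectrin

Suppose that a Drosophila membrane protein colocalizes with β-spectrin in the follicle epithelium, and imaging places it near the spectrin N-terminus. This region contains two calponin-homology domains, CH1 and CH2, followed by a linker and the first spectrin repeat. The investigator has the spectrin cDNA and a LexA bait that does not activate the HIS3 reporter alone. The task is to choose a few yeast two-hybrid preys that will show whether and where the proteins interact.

Include a prey that deliberately starts inside CH2. Cutting only between domains protects folding, but it also preserves any inhibitory element within them. In β-spectrins, the first helix of CH2 can suppress binding even after CH1 is removed. Every prey with an intact CH2 may therefore look weak or negative for the same reason.

1. Mark individual helices as well as domains on a structure or alignment. Transfer known activating cuts from relatives. In mouse βII-spectrin, a start at residue 169 retains the first CH2 helix, whereas a start at 185 removes it.
2. Build the essential prey, lacking both CH1 and that helix, equivalent to mouse 185–411. Keep the remaining CH2, the linker and the first repeat, because a site can straddle their junctions.
3. Build a matched prey with the helix restored. This tests inhibition and accommodates partners that need CH2 whole.
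4. Add a shorter junction fragment, equivalent to 231–349, or the whole region if CH1 binding is plausible.
5. Compare growth from 0 to 200 mM 3-aminotriazole (3AT), including 1, 2, 5 and 10 mM. Without 3AT, weak and strong interactors can look alike. Tolerance ranks the preys but does not measure affinity, and it may differ between LexA and GAL4 systems.
6. Confirm that weak preys are expressed. Since a cut fold can be sticky, test equivalently truncated paralogues and bait point mutants.

If random fragments can be screened, let them refine the boundaries. The shared region runs from the largest start to the smallest end among positives, although it may not bind alone. If many positives never extend past one residue, suspect an inhibitor beyond it, and use matched constructs to exclude library bias.

The evidence for this cut comes from mammalian β-spectrins, and masking is an inference, so let the matched pair decide for the fly protein. Test relevance in the tissue separately, since a two-hybrid interaction need not survive a pull-down or matter in cells.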